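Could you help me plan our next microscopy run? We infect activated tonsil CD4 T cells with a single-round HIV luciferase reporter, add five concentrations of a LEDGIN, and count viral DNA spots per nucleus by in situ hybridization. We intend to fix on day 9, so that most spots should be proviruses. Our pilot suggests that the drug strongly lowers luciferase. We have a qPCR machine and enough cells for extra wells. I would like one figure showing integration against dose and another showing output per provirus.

The most important change is to measure integration around day 3. In dividing primary T cells, those expressing the reporter appear to be outgrown, while silent proviruses persist. By day 9, your vehicle wells may have lost so many proviruses per cell that the curve is flat or inverted. Accurate spot counting cannot correct that.

1. Set up vehicle, your LEDGIN series and a raltegravir series at matched multiples of each drug's IC50. Raltegravir shows reduced integration alone, although high doses can also leave stable, poorly expressed proviruses.

2. On day 3, collect part of each culture for nested Alu-LTR qPCR, normalized to a single-copy gene. Imaging cannot replace this, because it also counts unintegrated DNA. Measure protein-normalized luciferase from the same harvest.

3. Call integrated copies per cell I(d,t), for dose d and day t. Fit I(d,3)/I(0,3) for your first figure. For the second, divide vehicle-normalized day 3 luciferase by that ratio.

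4. Repeat the qPCR on the same cultures around day 7 and calculate retention, R(d) = I(d,7)/I(d,3). The late harvest inflates residual integration by R(d)/R(0). Retargeting may change Alu-LTR detection efficiency, but this should largely cancel within each retention ratio.

5. If R(d)/R(0) rises with dose, describe late spots as persisting proviruses, and late output per copy as applying only to those survivors. If retention is similar across doses, late counts are acceptable.

6. Image uninfected cells alongside, since background is roughly 0.1 to 0.2 spots per cell. If late spots fall with raltegravir but stay flat or rise with the LEDGIN, selection is more likely than leftover unintegrated DNA. Normal cell counts do not rule it out.

The evidence comes from few donors, and outgrowth is inferred. Day 3 is not proven free of selection either, so check retention in each donor and add days 2 and 4 if you need a precise IC50.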